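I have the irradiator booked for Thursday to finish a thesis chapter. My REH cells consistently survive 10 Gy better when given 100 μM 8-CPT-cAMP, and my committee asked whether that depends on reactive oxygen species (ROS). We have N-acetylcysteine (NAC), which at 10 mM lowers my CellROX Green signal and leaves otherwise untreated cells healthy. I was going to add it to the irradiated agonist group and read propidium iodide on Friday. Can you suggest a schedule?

The most important change is to replace NAC with ascorbate. NAC becomes lethal to REH cells in the presence of 8-CPT-cAMP, and at your doses you could lose a third or more before radiation contributes anything. Friday's data would suggest that protection had vanished whether or not it needs ROS. Your CellROX result offers no reassurance, because this apoptosis appears to be separate from scavenging. Reducing the NAC dose is not a proven remedy.

**On Monday,** set up unirradiated cultures with vehicle, agonist, ascorbate, and ascorbate plus agonist. Read them on Tuesday. The combination is the tube that decides whether you can continue. If it shows clearly more death than either single treatment, find a different scavenger, since no background correction will make the experiment interpretable.

**On Thursday,** work in this order.

1. Prepare two sets of those four treatments at 4 × 10⁵ cells/mL, starting with one hour in 100 μM ascorbate or vehicle.
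2. Add 100 μM 8-CPT-cAMP or vehicle.
3. After 45 minutes, give one set 10 Gy and leave the other unexposed.
4. Two hours later, read CellROX Green. Include cells given 25–50 μM hydrogen peroxide for 30 minutes, with and without ascorbate. Ascorbate is known to work against peroxide, but you must show that it also suppresses your treatment's ROS.

**On Friday,** measure propidium iodide uptake at 24 hours and look at the unirradiated combination first. If it is healthy, calculate radiation-specific killing as 1 − (irradiated viability / matched unirradiated viability). Compare vehicle killing minus agonist killing with ascorbate killing minus combination killing.

If ROS falls and the second difference is smaller, dependence is supported, pending confirmation with another compatible scavenger. If ROS falls and the differences are similar, you have evidence against dependence, which is a plausible outcome here. Death above the radiation-only level should make you suspect toxicity.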